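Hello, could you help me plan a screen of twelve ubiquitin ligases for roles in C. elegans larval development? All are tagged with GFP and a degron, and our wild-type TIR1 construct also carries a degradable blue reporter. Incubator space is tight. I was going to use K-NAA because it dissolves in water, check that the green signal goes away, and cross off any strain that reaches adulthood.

You can start with K-NAA, but reserve space for a second round on IAA. Otherwise you may cross off a ligase whose loss arrests larvae only on IAA. Which auxin is more effective depends on the target, and microscopy won't identify it. How often they disagree is still unknown.

First, screen at 4 mM K-NAA beside plain medium. Then retest every negative or weak strain at 4 mM IAA, diluted from a 400 mM ethanol stock, beside 1% ethanol plates. Clear, repeatable hits can skip this round, which saves you room. Include the parent with TIR1 alone under every condition.

In each round, record stage and percent arrest daily for at least 100 synchronized animals per condition. Finish on day four and examine the gonads of any adults. Wait two hours or longer before checking several tissues for GFP, because constructs with a degradable reporter can act slowly.

Keep any ligase that gives reproducible arrest in either round with healthy controls. Cross one off only after normal development and confirmed depletion in both. Lingering GFP leaves it unresolved, and important negatives deserve a null allele.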